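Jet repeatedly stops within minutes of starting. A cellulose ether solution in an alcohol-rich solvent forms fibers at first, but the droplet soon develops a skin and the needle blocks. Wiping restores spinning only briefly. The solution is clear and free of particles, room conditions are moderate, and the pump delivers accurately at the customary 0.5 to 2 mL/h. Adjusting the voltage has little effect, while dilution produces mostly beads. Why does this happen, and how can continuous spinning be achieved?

The alcohol is most likely evaporating faster than the feed renews the droplet, so its surface gels. The customary flow rate can simply be too low for such a volatile solvent. Keep the original concentration and try these in order:

1. If porous microfibers are acceptable, step through 10, 30, 60, 100 and 150 mL/h, spinning downward in a fume hood. Ethyl cellulose in aqueous ethanol can clog worse near 10, yet spin steadily at 100 to 150 with the cone retracted into the needle. Other formulations may not, so check for dry, separate fibers. If they land wet, lengthen the gap or ease back.
2. If skin still forms, replace 10 to 20% of the solvent with a compatible, less volatile one, such as water or butanol, depending on the ether.
3. For stubborn cases, use a coaxial needle to surround the tip with a trickle of solvent or solvent-saturated nitrogen.

Start immediately after priming, since idle droplets skin quickly, and switch off and discharge before wiping.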